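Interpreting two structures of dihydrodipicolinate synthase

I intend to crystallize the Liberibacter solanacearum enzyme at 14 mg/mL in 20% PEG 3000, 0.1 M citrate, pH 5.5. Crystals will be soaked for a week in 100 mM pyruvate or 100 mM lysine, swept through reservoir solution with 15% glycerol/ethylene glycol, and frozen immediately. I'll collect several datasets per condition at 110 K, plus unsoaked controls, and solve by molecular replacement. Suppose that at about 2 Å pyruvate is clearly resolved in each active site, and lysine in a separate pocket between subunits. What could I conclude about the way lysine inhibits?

The obvious reading is that lysine is an allosteric inhibitor. Pyruvate marks the active site, where it normally forms a Schiff base with the catalytic lysine residue, while free lysine occupies a separate pocket between subunits. That matches the familiar feedback arrangement in lysine-sensitive dihydrodipicolinate synthases.

This reading could be weakened if the soaks filled few sites or the ligands washed out during cryoprotection, leaving maps that mostly represented empty enzyme. Here, though, 100 mM is far above the roughly millimolar or tighter affinities expected, and a week is ample for such small molecules to diffuse through a crystal. A quick sweep followed by freezing allows little time for loss. Most importantly, both ligands are clearly resolved at about 2 Å, which itself requires substantial occupancy. A minority of empty sites would weaken the density somewhat, but could not move lysine into a different pocket. Your unsoaked crystals also let you confirm that the density is new, and does not belong to citrate or cryoprotectant.

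The allosteric interpretation therefore holds. The structures support lysine inhibiting from a regulatory site at the subunit interface, without directly occupying the pyruvate site. You can identify the residues that bind it and superimpose the lysine, pyruvate and unsoaked models to look for changes linking the two sites, particularly around the catalytic tyrosine contributed by the neighbouring subunit. Shifts that recur across datasets would suggest how the signal is transmitted, while kinetics would supply the inhibition constant and the pattern with respect to each substrate. The conclusion to report is that lysine binds at a distinct interfacial site, as expected for allosteric feedback inhibition by the pathway's end product.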